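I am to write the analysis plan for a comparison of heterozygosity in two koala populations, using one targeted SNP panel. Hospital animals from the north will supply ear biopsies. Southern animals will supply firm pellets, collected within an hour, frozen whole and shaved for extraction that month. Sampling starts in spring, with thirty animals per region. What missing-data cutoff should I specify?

A cutoff assumes that the two groups have a similar chance of passing. Yet in one group the DNA fills the sample, and in the other it merely films the outside and must be cut free. Paring off a film probably leaves some behind and carries unwanted material forward, so gaps can follow the preparation rather than the biology.

Here preparation coincides exactly with region. I should expect about a seventh of loci to be missing in the biopsies, and nearer two thirds in the shavings. A strict cutoff would remove much of the south. A lax one would compare good genotypes with sparse ones, and if weak extracts also drop alleles, the south would look falsely inbred.

No threshold repairs that, so I'll ask for the collection to change while it still can. Each southern pellet should be shaken, fresh and unbroken, in the kit's starting volume of lysis buffer. The pellet comes out, the wash is frozen promptly at −20°C, and we extract the liquid alone within a month. That should bring missingness near the tissue level, though equivalence isn't established. I'll request washed pellets from a few biopsied animals to check that the calls agree, and choose the cutoff from that pilot, looking at the worst samples and the fraction that pass.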